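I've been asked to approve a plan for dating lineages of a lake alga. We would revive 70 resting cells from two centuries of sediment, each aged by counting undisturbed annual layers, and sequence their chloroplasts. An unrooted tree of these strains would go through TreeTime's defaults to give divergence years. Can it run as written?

Most people would question the sample ages, but counted annual layers answer that well enough.

What bothers me is that an unknown gets settled early and then treated as given. A fit will contort its other parameters to live with a bad setting. I remember this from free energy curves: hold the noise too low, and the curve turns jagged to explain the scatter.

My fixed setting is the root, and my divergence years would do the contorting, in no direction I can foresee. TreeTime uses root-to-tip regression, which overlooks shared ancestry and can misroot even a clocklike tree. For these algae that is a suspicion, so I need a comparison.

I'll amend the plan to test for temporal signal, since chloroplasts may change very little in two centuries, and, if there is enough, to estimate root and dates together in LSD, with root search enabled. I'll compare its root with TreeTime's and put both trees through predictive and residual checks. If the roots differ and only TreeTime's tree fails, I'll take rooting as the likely cause and report the joint estimates.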